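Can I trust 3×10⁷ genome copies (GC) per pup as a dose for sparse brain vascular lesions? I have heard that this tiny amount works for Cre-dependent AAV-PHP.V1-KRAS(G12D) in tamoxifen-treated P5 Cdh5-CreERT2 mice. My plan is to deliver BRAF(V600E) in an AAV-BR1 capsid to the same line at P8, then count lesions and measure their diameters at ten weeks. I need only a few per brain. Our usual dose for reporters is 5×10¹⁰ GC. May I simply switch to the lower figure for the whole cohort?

You are changing the gene, the capsid and the injection age, and any one of those calls for a fresh calibration.

In the KRAS system you describe, the low dose is well founded. It gives about two malformations at six weeks, and the mice reach adulthood. Without that reduction things go badly: an ordinary 6×10¹⁰ GC kills by P20, and even 1×10⁹ GC produces dozens of lesions and shortens life. Your BRAF vector might need considerably more or less, so you cannot count on 3×10⁷ GC being right or on your reporter dose being safe.

Run a small series spanning the range, such as 5×10¹⁰, 3×10⁹, 3×10⁸, 3×10⁷ and 1×10⁷ GC, with empty-vector controls and the same tamoxifen treatment throughout. Watch the pups closely under agreed humane endpoints, record losses all the way to ten weeks, and count lesions across entire brains. Then refine the most promising dose in roughly threefold steps.

Hold back the cohort, and give it the dose that leaves most pilot mice alive with one to three lesions.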